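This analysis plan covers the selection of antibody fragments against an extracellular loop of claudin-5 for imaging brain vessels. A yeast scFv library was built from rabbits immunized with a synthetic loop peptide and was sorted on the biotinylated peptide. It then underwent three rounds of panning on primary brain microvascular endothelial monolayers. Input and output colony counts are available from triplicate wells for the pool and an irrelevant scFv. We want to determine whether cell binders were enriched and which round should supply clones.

The primary measure will be recovery, defined as yeast recovered divided by yeast applied, after correcting colony counts for dilution and plated volume. For each round, we will report the individual wells, their mean, and the ratio of pool recovery to irrelevant scFv recovery.

This comparison would be inadequate for a library immunized or sorted with tissue membranes. Extracellular matrix in those preparations enriches clones that later attach to the matrix of cultured cells and pass for surface binders. Such libraries call for subtraction on the target cells' decellularized matrix in every round. Here, a synthetic peptide supplied the antigen at both stages, so that source of matrix binders is absent. The standard comparison applies, and no subtraction will be added.

Recovery that rises across rounds and clearly exceeds the control in all replicate wells will be interpreted as enrichment of cell binders. Clones will come from the earliest round meeting that criterion, to preserve diversity. Unique clones will be expressed as soluble proteins and tested on live cells and brain sections, with and without competing peptide.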